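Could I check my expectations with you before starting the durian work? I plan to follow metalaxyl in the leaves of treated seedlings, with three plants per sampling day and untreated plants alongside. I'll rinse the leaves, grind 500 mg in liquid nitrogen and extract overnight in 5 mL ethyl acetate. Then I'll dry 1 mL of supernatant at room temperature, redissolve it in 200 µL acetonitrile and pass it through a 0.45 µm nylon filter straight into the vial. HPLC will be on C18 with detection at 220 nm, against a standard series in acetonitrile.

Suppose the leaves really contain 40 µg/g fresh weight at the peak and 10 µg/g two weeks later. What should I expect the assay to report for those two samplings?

The obvious expectation is that you get back about what is there. At 40 µg/g, 500 mg of leaf holds 20 µg, giving 4 µg/mL in the extract. Drying 1 mL and redissolving in 200 µL makes that 20 µg/mL in the vial. The later sample gives 5 µg/mL. Both are comfortably measurable at 220 nm, and multiplying the vial concentration by two gives µg/g.

What could undo that is metalaxyl staying in the leaf or disappearing along the way, since solvent standards won't correct for losses. For that to matter, it would have to bind strongly, evaporate or stick to the filter. But it is a small, neutral, moderately polar molecule that dissolves readily in ethyl acetate, and overnight extraction of powdered tissue in ten volumes is generous. It is stable and not volatile enough to lose much during room-temperature drying. It also redissolves readily in acetonitrile, which keeps adsorption to nylon low. Liquid retained by the filter costs you volume without changing concentration.

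I would therefore expect ordinary recovery, roughly 80–100%, which a routine leaf spike can put a number on. A similar fractional loss at both samplings would also leave their ratio intact.

So the straightforward expectation holds. You should see close to 40 and 10 µg/g, probably slightly under, at roughly 32–40 and 8–10, with the fourfold decline preserved.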